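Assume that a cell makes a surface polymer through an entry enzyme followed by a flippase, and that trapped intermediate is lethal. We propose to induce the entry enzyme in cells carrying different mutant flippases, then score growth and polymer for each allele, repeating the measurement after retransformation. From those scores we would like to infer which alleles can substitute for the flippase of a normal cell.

Each score arises from an allele, a strain and a medium acting together. Write growth as G(v, s, m). Selection finds alleles v for which G(v, inducible entry, selection medium) is positive.

Polymer testing excludes pathway shutdown, and retransformation excludes background mutations. Neither changes s or m. Our claim, however, concerns G(v, native entry, intended medium), which remains unmeasured.

The first quantity does not imply the second. For Cps23BJ variants in serotype 2 pneumococcus, roughly two in three confirmed positives become negatives. A likely reason is that native precursor supply exceeds a weak variant's capacity, though added metals or flippase expression might account for it. Raising induction addresses only supply, so we must measure the second quantity directly.

Because failure is lethal, construction needs cover. We therefore keep an inducible native flippase switched on in a native-entry strain while placing v at the flippase locus. Dilutions spotted on the intended medium, with and without inducer, compare v against native and unmutated foreign controls. Uninduced growth could reflect leakage, so we finally delete the covering copy and accept v only if growth and polymer persist.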